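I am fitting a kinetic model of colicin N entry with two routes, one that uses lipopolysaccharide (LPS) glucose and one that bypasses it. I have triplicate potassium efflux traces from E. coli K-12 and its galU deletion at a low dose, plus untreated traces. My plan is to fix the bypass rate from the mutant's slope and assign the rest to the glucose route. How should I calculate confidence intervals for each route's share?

Your bypass rate comes from galU, a precursor-supply mutant that still has its glucose transferase. Such cells can respond to colicin N almost like wild type, plausibly because some glucose-bearing LPS remains. Your model could therefore assign most activity to a bypass that does not exist, and confidence intervals would not reveal the error.

Measure the bypass with the transferase deletion waaG, and include waaF as the safest negative control. Pilot both by efflux at your exact dose and duration. Do not select by growth, where waaG and galU can look alike.

Collect at least three independent runs alongside the parent. Zero the traces at addition and subtract each strain's untreated drift. For each run, calculate the bypass share as the corrected waaG initial slope divided by the corrected parent slope. The glucose share is one minus that ratio. Calculate a t interval across runs.

If treated waaG matches its untreated control, report no detectable bypass under these conditions. Keep galU separate, and examine its LPS before attributing its response to residual receptor.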